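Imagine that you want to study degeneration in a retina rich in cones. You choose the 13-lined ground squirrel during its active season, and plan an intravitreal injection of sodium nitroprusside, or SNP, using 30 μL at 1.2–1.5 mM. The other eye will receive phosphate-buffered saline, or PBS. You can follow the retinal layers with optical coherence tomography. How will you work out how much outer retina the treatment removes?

Most of you would compare the two eyes. But while most treated eyes develop patchy degeneration, about half of the PBS eyes are damaged too. This happens among the animals whose treated eye responds, and it runs from barely visible to equally severe. Subtract one eye from the other, and a large effect can come out as zero.

PBS on its own doesn't cause this degeneration. Most likely SNP's effect reaches across, but we can't yet say how, or whether injecting the second eye matters.

Your first step is the most important. Scan both eyes beforehand, measure each against itself, and count the fellow eye as an outcome. Make sure that you can revisit the same locations and tell new disruption from stable layering.

Second, pilot a damaging dose. Leave half the fellow eyes uninjected, and give the others 30 μL of PBS from a dedicated syringe. Image both eyes at baseline, day 1 and day 14.

Third, randomize separate animals to vehicle alone, giving you controls that never encounter SNP.

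Fourth, measure thinning and lesion extent from day 14 onward, once the early distortion has settled. Use several registered locations, because one can fall between patches.

Now read your pilot, provided the treated eyes degenerated in both groups. If uninjected fellow eyes are damaged, keep the separate controls. If only the PBS-injected ones are damaged, suspect the second injection, and keep separate controls while you validate uninjected eyes. If neither group shows fellow-eye damage, you may use fellow eyes provisionally, but go on checking them against baseline, since a small pilot can miss something that spares half the animals.

Until you have that answer, budget for baseline scans of every eye and a vehicle-only group.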